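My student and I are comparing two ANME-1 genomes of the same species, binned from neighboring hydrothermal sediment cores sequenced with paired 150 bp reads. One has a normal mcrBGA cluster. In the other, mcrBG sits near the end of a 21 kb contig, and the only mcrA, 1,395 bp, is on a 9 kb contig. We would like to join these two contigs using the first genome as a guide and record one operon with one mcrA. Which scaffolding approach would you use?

Short-read assemblies often break where a genome contains two nearly identical sequences. In some ANME-1, mcrA is such a repeat, with a 1.7 kb operon version and an isolated one about 300 bp shorter. Your join could fuse different loci, so hold off on scaffolding.

1. Cut out everything after mcrG and query it, in six frames, against full-length ANME-1 McrA. Align nucleotides if little remains. The operon's own mcrA may survive there without any gene call.
2. Locate the 1,395 bp gene on its contig. DNA on both sides means no boundary shortened it. XerC/XerD-type integrases on its flanks point to the extra copy.
3. Map both sequences onto your intact mcrA. A join remains plausible if the short gene runs off its contig and complements the fragment. Duplicated positions with different neighbors argue against joining.
4. Check graph connections, reads across each junction, and contig depth and affiliation.

With a fragment and flanking integrases, record a probable assembly-broken operon and an additional truncated gene. With nothing long enough to search, record "unresolved." Only a few binned genomes show this layout, so test yours by PCR or long reads.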